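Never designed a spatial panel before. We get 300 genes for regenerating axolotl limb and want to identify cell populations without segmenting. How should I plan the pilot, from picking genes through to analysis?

I'd build the panel from existing axolotl limb single-cell data and test the whole workflow on a few sections first. Segmentation-free methods find genes that vary together locally, so each population needs several markers.

A reasonable split would be:

- About 180 identity genes, with 8 to 12 per population, covering connective tissue subtypes, cartilage, muscle, satellite cells, epidermis, vessels, Schwann cells and blood and immune cells.
- About 70 for blastema, wound epidermis and proliferation, including Prrx1, Kazald1 and Mmp11.
- About 30 for position and signaling, such as Shh, Fgf8 and Hoxa13.
- About 20 for your own hypotheses.

Favor specific, moderately expressed genes, since abundant collagens and keratins can crowd the images. Check the list by downsampling the reference counts, mixing a few cells together and seeing whether populations remain distinguishable. Have probes screened against current axolotl transcripts for paralogs and repeats, and include negative controls.

Start with intact limb and one blastema stage, using three animals each and two longitudinal 10 µm sections per animal. Include stump tissue as an internal reference, and mix conditions across slides. Before ordering, test adhesion, RNA quality and autofluorescence on spare sections. Leucistic animals reduce pigment trouble.

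For analysis, bin transcripts at about 40 µm, comparing 20, 60 and 90 µm because axolotl cells are large. Drop nearly empty bins, normalize with Pearson residuals and run ICA on the pooled sections with about 100 components, merging redundant ones later. ICA can unmix cells sharing a bin, but sparse bins can yield single-gene components. At each width, count the genes per component with loadings at least 3 standard deviations from its mean, and stay above the width where single-gene components multiply. Label components from their top genes and maps, discard those following edges or imaging tiles, and cluster the rest if you need discrete regions. NMF gives more intuitive additive mixtures, while FICTURE suits finer maps.

Scale up once known tissues appear in the right places across animals and HCR confirms a few key markers. Expect blastema fibroblasts to form gradients, and collect DAPI anyway, since it helps distinguish coexpression from neighboring cells.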